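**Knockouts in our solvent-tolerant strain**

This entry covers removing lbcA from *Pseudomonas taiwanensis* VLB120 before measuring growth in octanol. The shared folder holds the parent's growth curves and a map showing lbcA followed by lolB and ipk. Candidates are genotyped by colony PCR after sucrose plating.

Colony genotypes come only from survivors. An in-frame deletion that lowers essential lolB and ipk expression can therefore yield nothing but parental bands.

1. Substitute aacC1, with its promoter and no terminator, in the operon's direction, so transcription can continue downstream.
2. Preserve lolB's translation signals, because its message must remain usable.
3. Add gentamicin during counterselection to kill revertants, then confirm vector and target loss.
4. Retain the cassette, since viability may require its promoter.
5. Measure downstream RNA, because this design is extrapolated from one *P. aeruginosa* strain.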